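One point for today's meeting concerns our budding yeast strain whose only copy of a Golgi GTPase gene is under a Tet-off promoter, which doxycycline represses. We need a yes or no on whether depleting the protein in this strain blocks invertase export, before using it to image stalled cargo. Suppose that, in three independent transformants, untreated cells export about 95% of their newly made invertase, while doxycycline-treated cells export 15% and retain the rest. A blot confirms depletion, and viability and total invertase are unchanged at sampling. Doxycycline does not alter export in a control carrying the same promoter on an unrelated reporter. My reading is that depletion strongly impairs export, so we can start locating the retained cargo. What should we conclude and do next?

A fall from 95% to 15% in three independent transformants is too large and consistent to be plausibly explained by noise or an odd clone, so the question is whether something other than depletion could produce it.

Doxycycline itself is the first candidate. However, it leaves export unchanged in your control with the same promoter on an unrelated reporter, which argues against both a direct drug effect and a side effect of the repression system. Promoter replacement could also have disturbed secretion by changing the normal amount of GTPase, but untreated cells export almost everything, so the starting strain is competent for this assay. The blot deals with the possibility that transcription stopped while the protein lingered.

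Could the cells simply be dying or failing to make invertase? Viability and total invertase are unchanged at sampling, and you recover the missing fraction inside the cells. Lysis would tend to make internal enzyme appear external, which is the opposite of your result. Yeast does make a cytoplasmic form of invertase, as I know from its biology, but explaining these numbers that way would require a wholesale switch between forms at constant total output. Nothing here suggests that, whereas losing a Golgi GTPase readily explains retention.

The remaining possibility is that gradual depletion disrupts the Golgi more broadly, so that export fails as a downstream consequence. That would matter if you were claiming that the GTPase directly performs a particular transport step. Your question is only whether depletion in this strain stops cargo getting out, and either route gives the same answer. Likewise, the residual 15% could reflect remaining protein or a bypass, but most of the cargo is still retained and available to image.

For the meeting, the answer is yes, with high confidence: depletion strongly impairs invertase export, although the block is not complete. No further validation is needed first. Go ahead and locate the retained cargo, using the doxycycline treatment and sampling time that gave you this result.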